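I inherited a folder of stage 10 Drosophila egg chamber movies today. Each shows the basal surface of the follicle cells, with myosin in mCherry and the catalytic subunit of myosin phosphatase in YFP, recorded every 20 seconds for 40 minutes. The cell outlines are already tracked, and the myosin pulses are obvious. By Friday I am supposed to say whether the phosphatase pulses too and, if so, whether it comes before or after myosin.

It is tempting to export one mean per outline, but what would that measure? It would tell me how much protein enters or leaves the basal plane. In these cells, phosphatase shifts toward the myosin patch while its basal total barely changes. The gains and losses would cancel, and I would wrongly call it steady.

Could I just shave off the junctions? If a patch covering fraction p of the cell draws evenly on the rest, an enclosing mask covering fraction f retains p(1 − f)/[f(1 − p)] of its amplitude. For p = 0.2 and f = 0.7, that is about a tenth. I need a much smaller region.

I will register each cell on its centroid, average its myosin over time, and center a square on the brightest medial patch, inside the half-maximum contour and clear of junctions. The YFP channel gets no say in placement. The square stays fixed relative to the cell, since chasing bright pixels can manufacture correlations.

Next I will extract both channels from both the square and the full outline, correct bleaching, and divide each trace by its mean. The first autocorrelation peak beyond zero gives the local period. The peak of corr[myosin(t), phosphatase(t + τ)] gives the delay, with positive τ meaning phosphatase follows. Phase is 360° × delay/period. I expect a cycle of six or seven minutes and a lag near one minute.

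Then I will analyze the full outlines identically. A pulsing square with a flat total points to redistribution, while pulses in both point to net recruitment.

No best square size is established, so I will try several in a few cells and adopt the smallest with a stable delay throughout. Under redistribution, larger squares should lose amplitude and the surroundings should dim at each peak. I also need an inert fluorophore to check contraction and focus effects, and antibody staining across pulse stages to check the tag.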